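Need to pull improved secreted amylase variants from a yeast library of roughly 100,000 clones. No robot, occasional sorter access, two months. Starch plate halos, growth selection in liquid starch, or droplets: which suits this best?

I'd use starch plate halos, which keep the secreted enzyme beside the clone that made it and fit your deadline. Liquid selection shares the released sugar, so poor secretors grow along with good ones.

1. Pilot the parent on medium with 1% soluble starch and its usual sugar, choosing an incubation time that gives small halos so improvements stand out.
2. Spread about 1,000 colonies each on 150 to 200 large (15 cm) plates, in batches. That samples roughly 80% of an even library. Reduce the density if halos overlap.
3. After two or three days at 30°C, replica plate and stain with iodine vapour, or use dyed starch to see clearing directly. Photograph and rank by halo size relative to colony size.
4. Restreak the best 200 to 300, then assay deep-well culture supernatants against the parent, normalising to OD. Use a starch-iodine assay, since leftover glucose interferes with DNS.
5. Sequence the best ten and retransform into fresh host to exclude host mutations.

Allow about six weeks. Halos are coarse and can miss modest gains, so pick generously.

Droplets are better for small improvements, but only if a nearby lab already runs the assay, because an ordinary sorter needs double emulsions or gel beads, and developing those could consume your two months.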